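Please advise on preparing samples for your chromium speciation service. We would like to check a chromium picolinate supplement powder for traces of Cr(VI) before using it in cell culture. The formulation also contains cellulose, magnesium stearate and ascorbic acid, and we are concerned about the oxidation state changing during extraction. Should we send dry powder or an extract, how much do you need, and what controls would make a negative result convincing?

Please send dry powder, because ascorbic acid can reduce Cr(VI) as soon as the sample is wetted, giving a false negative. About 10 g should cover replicates and spikes. Use the unopened pack or a tightly sealed polypropylene tube, protected from light and moisture, and avoid stainless steel tools. Include the ingredient amounts, lot number and highest planned culture concentration so we can set a useful reporting limit.

The usual approach is alkaline extraction followed by ion chromatography with ICP-MS. Alkali does not fully stop reduction by ascorbate and can oxidise a little Cr(III), so request these controls:

- Isotopically enriched Cr(VI), added at the start of extraction, reveals losses and corrects for moderate ones.
- A differently labelled Cr(III) spike reveals Cr(VI) created during extraction.
- A matrix spike near the reporting limit should give roughly 75 to 125% recovery.
- Blanks and a pure chromium picolinate standard check for contamination and overlapping peaks.

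If the Cr(VI) spike disappears, the result is inconclusive. The best fallback is to test the manufacturer's unblended chromium picolinate, so enclose about 1 g if available. Unless you need to study the formulation itself, I would also use the pure compound on your cells, since it avoids both ascorbate effects and insoluble excipients.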